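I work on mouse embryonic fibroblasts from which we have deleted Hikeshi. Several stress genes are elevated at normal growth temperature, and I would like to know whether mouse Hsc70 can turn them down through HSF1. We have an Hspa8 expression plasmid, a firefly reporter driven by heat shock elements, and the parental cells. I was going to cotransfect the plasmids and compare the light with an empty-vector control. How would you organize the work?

A quick cotransfection could persuade you that Hsc70 activates HSF1, even if it really represses it. With its carrier deleted, the added chaperone remains largely cytoplasmic and has little access to nuclear HSF1. It does have access to firefly luciferase, an unstable client. Since light is roughly proportional to synthesis rate multiplied by active enzyme lifetime, the signal can climb with no change in transcription.

1. Fuse a classical nuclear localization signal to Hsc70 and make this your test construct. This matters most, because it lets importin-α/β deliver the protein without Hikeshi. Re-express Hikeshi separately as a second rescue.
2. Prepare matched untargeted and export-tagged controls. Titrate all three versions at constant total DNA, and check their locations by microscopy.
3. Examine the enzyme itself. Express cytoplasmic or nuclear luciferase constitutively, with and without each chaperone, and give half the wells 25 μg/ml cycloheximide for two hours. Retention equals treated luminescence divided by untreated luminescence.
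4. For every dose, divide the reporter reading by that from parallel wells expressing the identical luciferase constitutively. Renilla is a poor substitute because its chaperone dependence may differ.
5. Measure Hspa1a, Dnajb1 and Hsph1 by qPCR, relying on those that are well expressed in your fibroblasts. Knock down Hsf1 to confirm that their expression depends on it.

If light and transcripts both decline, you have repression. Brighter wells with better retention and steady transcripts indicate a longer-lived enzyme. If the transcripts climb as well, take real HSF1 activation seriously.

Evidence for the rise is confined to one human knockout cell type with GFP fusions read after a day, and stabilization has not been shown to cause it. Let your controls establish its direction and size in mouse cells, and do not assume that it extends to the parental line or to heated cultures.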